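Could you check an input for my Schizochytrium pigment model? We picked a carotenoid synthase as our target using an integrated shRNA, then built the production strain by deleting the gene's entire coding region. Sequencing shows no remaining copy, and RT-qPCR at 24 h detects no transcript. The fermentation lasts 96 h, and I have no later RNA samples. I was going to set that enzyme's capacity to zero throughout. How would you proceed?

A hasty correction for fading knockdown would give your model an enzyme that the cells cannot make. That correction belongs to Schizochytrium strains in which an shRNA represses an intact gene. Their silencing weakens late in culture even with a steady promoter, perhaps for lack of an RNA-dependent RNA polymerase, and taking roughly 20 points off the 24 h knockdown is a tentative guide to 96 h.

Your production strain has no copy of the gene, so there is no transcript to recover. Go ahead as you intended.

First, set the capacity of that enzyme to zero from inoculation to harvest. If the model assigns it several reactions, remove its contribution to each one.

Second, run the parent model with the gene present under the same medium and feed settings, and compare the predicted pigment and lipid fluxes.

Third, do your normal sensitivity checks on uptake rates and biomass composition. You need neither a recovery term nor a late RNA sample to justify the zero, because the sequencing already supports it.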